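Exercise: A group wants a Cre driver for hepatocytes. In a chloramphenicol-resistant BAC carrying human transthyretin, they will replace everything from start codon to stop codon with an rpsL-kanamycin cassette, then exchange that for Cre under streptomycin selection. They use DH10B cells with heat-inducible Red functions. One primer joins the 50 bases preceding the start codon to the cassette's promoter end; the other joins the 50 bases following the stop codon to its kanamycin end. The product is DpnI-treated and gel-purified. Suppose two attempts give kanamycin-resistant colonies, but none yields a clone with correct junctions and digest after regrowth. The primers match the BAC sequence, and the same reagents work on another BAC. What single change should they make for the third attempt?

A kanamycin-resistant colony shows that a cell expresses the resistance gene from somewhere. Surviving template, a cassette in the chromosome and a cassette in a rearranged BAC would all give the same colony. If the intended product is rare or grows badly, these will be all the group recovers.

Template carryover is unlikely to be the main problem after DpnI and gel purification. Poor Red induction or a defective cassette would also have spoiled the other BAC. The cassette's rpsL can recombine with the chromosomal copy, but that background is available in both experiments, so it does not explain why correct clones are missing here. Streptomycin counterselection has not yet been applied.

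That points to the locus. The arms match, and sequences immediately beside a coding region are usually unique, so mistargeting through repeats is not my first suspicion. The deletion is roughly seven kilobases, which Red normally manages. Longer arms might raise efficiency, but would not help if the correct product is lost during regrowth.

What remains is how the cassette behaves in this position. Its promoter points into the human downstream sequence, while the transthyretin promoter region, which may have accidental activity in bacteria, points into rpsL. Readthrough or excess expression could burden correct recombinants and favor rearranged descendants that retain resistance. This is an inference, but it fits a failure confined to one BAC, and the cassette's direction is free to change because Cre will replace it entirely.

For the third attempt, they should reverse the cassette, joining the upstream arm to the kanamycin end and the downstream arm to the promoter end. They should test both junctions on fresh colonies and again, alongside the digest, after regrowth, which will distinguish failed targeting from later loss. I put the chance of rescue at about even, but it costs only two primers and leaves the final driver design unchanged.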